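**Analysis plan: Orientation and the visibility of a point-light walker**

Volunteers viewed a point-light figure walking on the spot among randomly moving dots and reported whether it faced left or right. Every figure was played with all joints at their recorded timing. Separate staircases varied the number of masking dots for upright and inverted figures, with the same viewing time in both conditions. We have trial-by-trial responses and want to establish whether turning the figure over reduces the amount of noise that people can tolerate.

The usual approach is to compare each observer's upright and inverted thresholds, and its weakness is that the answer can depend on how a comparison figure was made. When observers must tell an intact figure from one whose limbs were shifted in time as units, both probably look human, and the inversion cost can vanish. Such tasks need the joints within each limb to be desynchronized.

Here every figure kept its recorded timing, and observers judged facing direction. There is no scrambled alternative whose construction could hide a cost, so we will use the standard comparison.

For each volunteer and orientation, we will fit accuracy as a decreasing function of the number of masking dots and estimate the number tolerated at 75 percent correct. Because greater tolerance means better performance, we will divide the upright value by the inverted value. We will report the geometric mean ratio and its 95 percent confidence interval. An interval lying wholly above one will be read as showing that inversion reduces noise tolerance.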